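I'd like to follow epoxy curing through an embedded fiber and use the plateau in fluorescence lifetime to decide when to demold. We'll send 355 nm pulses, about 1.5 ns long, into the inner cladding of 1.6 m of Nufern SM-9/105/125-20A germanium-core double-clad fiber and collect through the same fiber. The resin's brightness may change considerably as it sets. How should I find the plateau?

Most people would start by plotting each whole waveform's mean arrival time. But this fiber adds its own glow ahead of the resin's, shortening the calculated lifetime, so changing brightness can mimic or hide a plateau.

Your length provides about 16 ns of separation. Before embedding, confirm that a saline blank stays unsaturated and reaches baseline before your dimmest resin signal rises. If so, gate from the valley, keep the entire later pulse, and subtract the instrument response's mean time, including transit, from that pulse's mean time. Judge demolding from the plateau in those lifetimes.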